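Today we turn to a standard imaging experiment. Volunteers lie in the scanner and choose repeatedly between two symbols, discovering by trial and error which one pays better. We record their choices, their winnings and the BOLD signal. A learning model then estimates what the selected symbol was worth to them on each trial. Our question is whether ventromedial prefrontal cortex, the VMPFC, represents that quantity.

Ask for a confidence rating after every choice, before feedback. People feel surer when they pick valuable options, and VMPFC activity also follows sureness, so a value regressor on its own can take credit for confidence. Z-score chosen value and confidence within participant and run, and let both modulate the cue in one general linear model, with serial orthogonalisation off. In an independent VMPFC mask, test each coefficient against zero, then compare them with a paired t-test. The signals may coexist, but claim value coding beyond confidence only if value survives.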